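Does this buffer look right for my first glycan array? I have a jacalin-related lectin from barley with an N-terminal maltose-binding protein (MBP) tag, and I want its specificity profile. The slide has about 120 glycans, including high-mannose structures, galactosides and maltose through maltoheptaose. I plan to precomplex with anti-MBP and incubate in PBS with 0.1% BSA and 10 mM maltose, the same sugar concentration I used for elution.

Best answer: Replace the maltose with 10 mM maltotriose during binding, and put 1 mM maltotriose in all your washes. Your maltose is roughly 10,000-fold above its Kd, yet MBP can still cling to maltotriose and longer spots, which would look like barley lectin hits. Those ligands bind more tightly, and antibody clustering probably adds avidity. Free maltotriose has about six times maltose's affinity.

The wash recipe is less certain, so verify that MBP alone goes dark under these conditions. Any real glucan binding by your lectin may be suppressed too.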